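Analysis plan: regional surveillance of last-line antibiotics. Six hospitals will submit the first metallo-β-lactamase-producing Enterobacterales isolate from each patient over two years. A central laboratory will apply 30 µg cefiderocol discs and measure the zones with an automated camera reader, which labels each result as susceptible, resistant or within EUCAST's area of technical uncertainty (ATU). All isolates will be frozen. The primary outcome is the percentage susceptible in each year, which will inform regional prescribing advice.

Every isolate labelled resistant or uncertain will be classified by iron-depleted broth microdilution, with a minimum inhibitory concentration (MIC) of ≤2 mg/L counting as susceptible, subject to current breakpoints. Retesting only the ATU would probably inflate resistance, because these organisms often give smaller zones despite susceptible MICs, however precisely a camera measures them. The primary outcome will be clearly disc-susceptible plus MIC-susceptible isolates, divided by all isolates tested. Since evidence across disc and agar brands is limited, we will also test a sample by both methods and tabulate MIC categories above, within and below the ATU.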